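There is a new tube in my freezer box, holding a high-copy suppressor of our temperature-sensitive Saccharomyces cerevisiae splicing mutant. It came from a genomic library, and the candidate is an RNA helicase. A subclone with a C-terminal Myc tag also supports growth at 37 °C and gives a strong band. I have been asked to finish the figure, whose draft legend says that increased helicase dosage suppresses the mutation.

Does either plasmid actually encode wild-type helicase? The Myc version does not, and the library copy might lack its stop codon and finish in vector sequence. Their agreement could simply reflect two altered C termini.

I need reads through both junctions, translated to the first in-frame stop. More importantly, my figure needs another row: full-length helicase without a tag, with native promoter and 3′ UTR, in the same backbone. I will plate it with both existing plasmids and empty vector. If it rescues comparably, the legend stands. Until then, I can claim rescue only for the constructs tested.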